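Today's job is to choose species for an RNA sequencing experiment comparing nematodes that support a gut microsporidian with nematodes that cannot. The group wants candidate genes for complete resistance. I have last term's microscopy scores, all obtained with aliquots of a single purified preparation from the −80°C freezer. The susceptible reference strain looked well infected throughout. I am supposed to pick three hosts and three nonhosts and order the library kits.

The comparison only makes sense if my nonhosts resist spores at full strength. Freezer storage can remove a preparation's ability to infect a marginal host while leaving enough activity for the reference strain. I could end up seeking genes for complete resistance in an animal that is weakly susceptible.

Before choosing, I will have larvae of each candidate ready, purify spores from live cultures, and filter, count and plate them that day. I want at least two strains per species, equal doses across species, an additional higher dose, and permissive and spore-free controls. I will score meronts and spores after about 72 hours at 23°C and revisit negatives at 120 hours.

Anything infected leaves the nonhost group. The rest qualify as having no infection detected under those conditions, and the earlier positives stand.

Simply adding more thawed spores would not reassure me, since nobody knows whether that compensates. The storage effect itself has little evidence behind it, but this retest checks my candidates directly and costs far less than sequencing the wrong animals.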